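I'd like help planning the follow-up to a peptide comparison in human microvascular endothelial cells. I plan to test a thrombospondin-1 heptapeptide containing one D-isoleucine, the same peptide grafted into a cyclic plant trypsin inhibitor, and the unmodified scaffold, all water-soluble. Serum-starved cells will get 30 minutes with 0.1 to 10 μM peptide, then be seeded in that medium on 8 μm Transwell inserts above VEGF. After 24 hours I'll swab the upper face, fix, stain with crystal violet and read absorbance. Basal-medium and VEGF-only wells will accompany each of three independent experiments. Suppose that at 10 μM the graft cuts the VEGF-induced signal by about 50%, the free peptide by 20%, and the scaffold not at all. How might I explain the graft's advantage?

The most likely explanation is that the cyclic scaffold holds the heptapeptide in a shape that binds its target better, protects it from degradation, or both. Your assay would support an advantage from grafting, but would not separate these mechanisms.

A free heptapeptide samples many conformations and pays an entropic cost when it binds. Fixing both ends in a disulfide-braced ring can reduce that cost and present the side chains more favourably to a receptor, plausibly CD36 for this type of thrombospondin-1 sequence. Cyclisation also removes the termini that exopeptidases attack and makes internal bonds less accessible. The D-isoleucine gives some local protection, but both versions contain it. Stability may count for less in serum-free medium than in blood, although the cells have 24 hours in which to degrade the peptide with their own proteases.

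The inactive scaffold argues against trypsin inhibition or a general effect of the framework. Because all three compounds are water-soluble and compared at equal molarity, there is also no reason to invoke better solubility.

Crystal violet measures how many cells end up on the underside, so reduced survival or attachment could contribute to the fall. That is relevant because thrombospondin-1 peptides can trigger endothelial apoptosis. A parallel 24-hour viable-cell count in the same medium will tell you whether to describe the graft's effect specifically as inhibition of migration.

To explain the advantage, first measure intact graft and free peptide by LC-MS in the culture medium over 24 hours. Faster loss of the free peptide would support stability, while similar persistence would point towards better binding, which you could then measure directly. A graft with a scrambled insert would test sequence specificity, and CD36 knockdown would test the receptor. Compare full dose-response curves too, since 50% versus 20% at one concentration does not give a potency ratio.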